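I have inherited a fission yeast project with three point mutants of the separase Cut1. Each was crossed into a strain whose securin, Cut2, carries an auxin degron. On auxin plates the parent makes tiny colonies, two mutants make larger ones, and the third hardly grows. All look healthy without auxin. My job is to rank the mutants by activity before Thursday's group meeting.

I am tempted to rank the biggest colonies highest, since separase needs securin's help. But depletion may leave enough Cut2 to activate Cut1 without restraining it, in which case weak alleles would grow best. That reasoning comes from limited budding yeast evidence, so I must test it here. I will spot the parent on auxin with a modest extra dose of wild-type cut1 or with empty vector. If extra cut1 hurts, I rank the two good growers as less active and the third as more active. If it rescues, I drop that reading. If nothing changes, I cannot rank them yet.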